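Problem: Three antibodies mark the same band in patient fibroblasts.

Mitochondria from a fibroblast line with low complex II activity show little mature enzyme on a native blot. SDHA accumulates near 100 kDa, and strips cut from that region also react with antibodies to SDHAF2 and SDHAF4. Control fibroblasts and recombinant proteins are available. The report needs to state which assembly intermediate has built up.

Likely explanation: The three masses total about 100 kDa, but that fit can be a coincidence. SDHAF4 is small and disordered. Its complexes with SDHA can migrate around 150 kDa, while an oligomer of SDHAF4 alone can reach 100 kDa. Steps 2 and 3 matter most for telling these apart.

1. Write down every candidate, including unbound subunits and self-oligomers.
2. Load a dilution series of each purified protein on native and SDS gels. Suspect self-oligomers if a native ladder reduces to a single SDS band.
3. Assemble SDHA–SDHAF2, SDHA–SDHAF4 and the ternary complex, confirm their composition, and load them beside the patient sample. Commercial markers cannot replace them. Work at 4 °C, because the ternary complex can shed SDHAF2 when left warm.
4. Probe uncut lanes for each protein, and compare cellular ladders with purified ones. Set aside candidates whose standards migrate elsewhere. For candidates containing membrane subunits such as SDHC or SDHD, first match detergent and lipid or add the standard to the extract, since these conditions can move a band substantially.
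5. Examine knockout and rescue lines. An SDHAF4 signal that remains without SDHA probably does not represent their complex. Measure expression, because excess protein may create oligomers.
6. Co-immunoprecipitate across the same lines. Binding should come and go with the proposed band.

What to report: If the standards containing both SDHA and SDHAF4 lie near 150 kDa, the lower band is probably SDHA–SDHAF2, perhaps with free SDHA, overlapping independent SDHAF4 oligomers. Show contacts only where binding and migration agree, and mark inferences.

Limits: A match does not prove identity, as cellular complexes may have extra partners. SDHAF4 oligomers at natural expression remain an inference. Findings are mixed, and some labs place all three complexes below 100 kDa, so establish the positions in your own system.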